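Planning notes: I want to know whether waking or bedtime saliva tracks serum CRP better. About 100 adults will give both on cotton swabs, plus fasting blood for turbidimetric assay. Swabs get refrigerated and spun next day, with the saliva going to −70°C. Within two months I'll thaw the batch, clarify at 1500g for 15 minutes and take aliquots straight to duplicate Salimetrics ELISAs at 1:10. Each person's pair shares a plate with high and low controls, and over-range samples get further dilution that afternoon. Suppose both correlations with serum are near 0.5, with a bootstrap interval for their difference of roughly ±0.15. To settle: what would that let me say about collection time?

Let's start with what these methods were built for. CRP immunoassays grew up on serum, which is well mixed, rich in analyte and barely touches its collector. Saliva has far less CRP, contains mucins, varies with flow and here soaks into cotton. Our ELISA is designed for saliva, though, and clarification and dilution deal with much of the matrix. So we need to ask whether the CRP survives handling and comes off the swab.

Could freezing damage it? CRP is a robust protein, and we have one refrigerated day, at most two months at −70°C and a single thaw. Even the over-range samples are rerun that afternoon without refreezing. Losing the same fraction everywhere would leave the correlations unchanged. To mislead us, losses would have to vary widely between people, and more so at one collection time. That is unlikely with this handling.

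Cotton can retain protein, so our concentrations may run below those in passive drool. But both samples meet the same swab, and modest recovery differences are small beside the severalfold differences in CRP between people. It could weaken both correlations somewhat, but is unlikely to hide a large advantage for either time. Sharing a plate also keeps plate variation from favouring one.

So we could say that waking and bedtime saliva both track fasting serum CRP moderately, with no evidence that either does better. With the difference near zero, an advantage much beyond 0.15 in correlation is unlikely, while a smaller one remains possible. We could call them equivalent only if we had accepted a margin that wide beforehand. For this swab protocol in similar adults, we can choose the time for convenience and keep it consistent, since equal correlations don't imply equal concentrations. Either sample explains only about a quarter of the serum variance, so neither replaces an individual's blood test.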